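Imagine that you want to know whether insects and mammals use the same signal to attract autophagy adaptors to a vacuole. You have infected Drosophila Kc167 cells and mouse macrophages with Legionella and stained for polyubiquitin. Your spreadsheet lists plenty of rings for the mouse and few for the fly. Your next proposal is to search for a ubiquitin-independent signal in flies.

Each entry in that spreadsheet began with someone seeing a rim brighter than its surroundings. But those surroundings contain polyubiquitin as well. A zero could mean a bare vacuole or a coated one in bright cytosol, and your proposal assumes the first. Counting more cells won't tell you which you have.

So go back to intact cells and put wild type beside the translocation-defective dotA mutant in each host, keeping exposures equal and unsaturated. Can you clearly tell them apart? Then score them as they are. That is the usual outcome in mouse bone marrow-derived macrophages and human U937 cells, where some 55–80% of wild-type vacuoles show rings. Laboratories are divided about masking in U937, and for Kc167 it is an open question. You have to look.

If cytosolic brightness swamps the positive control, gently open both cell types, spin out the nuclei, and deposit the postnuclear supernatant on coverslips for fixing and staining. Check that the mouse score holds and dotA stays negative. Should the species gap vanish, your proposal has probably lost its premise.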